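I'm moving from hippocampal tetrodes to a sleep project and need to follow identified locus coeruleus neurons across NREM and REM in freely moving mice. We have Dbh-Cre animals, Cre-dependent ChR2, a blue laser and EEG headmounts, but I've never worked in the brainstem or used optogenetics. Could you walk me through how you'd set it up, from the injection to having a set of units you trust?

I'd optotag with a drivable tetrode bundle, since the LC is easily missed.

- Inject 300 to 500 nl at roughly AP -5.4, ML 0.9, DV 3.7 mm from bregma.
- Implant just above LC, avoiding the transverse sinus, with tetrodes 300 to 500 µm beyond the fibre. Add EEG and neck EMG, and allow four weeks.
- Advance 40 µm daily, seeking broad spikes at 1 to 3 Hz with startle bursts. Jaw responses mean you're lateral.
- Tag before and after sleep recordings, since stimulation wakes mice. Try 10 ms, 5 to 10 mW and 0.5 Hz. Weakly expressing cells may need 0.1 to 1 s pulses, 20 s apart.

Trust well-isolated units with consistent light excitation, matching evoked and spontaneous waveforms, and TH histology confirming the track and selective expression. Slow responses count, since LC cells seem to inhibit their neighbours. That may not hold everywhere, so check during wakefulness that nearby units aren't all excited. Expect REM silence, and exclude drift by checking that firing returns on waking.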